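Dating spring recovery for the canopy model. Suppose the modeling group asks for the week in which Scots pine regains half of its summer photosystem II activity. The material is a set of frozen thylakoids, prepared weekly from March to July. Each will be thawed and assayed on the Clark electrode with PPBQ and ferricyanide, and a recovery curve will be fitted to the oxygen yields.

A curve fitted to runs in air could misdate recovery. These thylakoids can consume oxygen in the light, most strongly in early spring, so active samples can look dead.

1. Bubble the buffer and acceptors with nitrogen to zero oxygen, because dark subtraction misses light-driven uptake.
2. Add thylakoids and bubble briefly back to zero, since they carry oxygen in.
3. Stop the gas, seal and illuminate, treating every week identically so that yields are comparable.
4. Fit only purged runs, and report the date as half-recovery of net yield, because evolved oxygen could be reconsumed.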